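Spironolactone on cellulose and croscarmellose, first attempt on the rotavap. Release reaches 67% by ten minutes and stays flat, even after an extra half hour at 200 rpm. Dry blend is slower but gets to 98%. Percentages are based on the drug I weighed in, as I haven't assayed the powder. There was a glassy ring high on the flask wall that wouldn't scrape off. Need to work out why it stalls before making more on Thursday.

Your missing third is probably in that glassy ring. A fast rise to a plateau that survives 200 rpm suggests the powder released everything it contained, and the dry blend shows the medium can dissolve the full dose.

1. Extract a weighed portion of powder with methanol, filter and assay it. About 67% of nominal means release was essentially complete.

2. If you still have the flask, dissolve the ring in ethanol and assay that to close the mass balance.

3. If the powder assays near 100%, extract the solids left after dissolution to look for trapped or recrystallised drug. Finding it there would call for a lower loading and finer sieving.

For Thursday, add a concentrated drug solution to the powder in portions in a mortar, keeping it just damp and drying between additions, so no free liquid can deposit drug on the wall. If you prefer the rotavap, use minimal solvent, lower the pressure gradually and rinse any ring back down before the powder dries. Either way, assay the batch first and base the dissolution percentages on that.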